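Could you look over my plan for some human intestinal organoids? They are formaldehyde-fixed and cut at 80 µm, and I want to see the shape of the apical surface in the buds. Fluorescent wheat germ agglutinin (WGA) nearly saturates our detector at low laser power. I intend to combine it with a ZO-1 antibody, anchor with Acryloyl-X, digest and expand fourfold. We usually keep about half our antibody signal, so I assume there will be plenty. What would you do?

I would change the WGA labeling before you use any sections. Your figure of one half belongs to antibodies. WGA offers Acryloyl-X few lysines to react with, so even a saturating stain can largely disappear. Give its pattern a separate attachment to the gel, using this provisional schedule.

On day one, permeabilize lightly and leave the sections overnight in 10 µg/mL biotinylated WGA. On day two, wash extensively and leave them overnight in 20 µg/mL acrylamide-modified streptavidin. This is the reagent that becomes part of the polymer, so it cannot wait until after gelling. Avoid anything containing free biotin, including culture medium.

Next, wash, finish your ZO-1 staining, and carry out Acryloyl-X treatment, gelation and digestion as usual. Remove the protease, soak overnight in 1 µM biotin-coupled fluorophore, then wash and expand.

Not every lab gets the same benefit, and organoids need their own test. Run your original stain and a lectin-free sample in parallel, and take exposure settings from those expanded gels. If the middle of each section is faint, cut thinner.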